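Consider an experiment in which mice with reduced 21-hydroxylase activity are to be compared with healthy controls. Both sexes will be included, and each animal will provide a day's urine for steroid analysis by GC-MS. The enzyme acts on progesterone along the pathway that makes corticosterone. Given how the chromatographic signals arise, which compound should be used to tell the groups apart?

The block raises progesterone and lowers corticosterone, suggesting either a rising substrate metabolite or a falling product metabolite.

A peak depends on the amount excreted, the fraction recovered and the detector response. Call the wildtype signal W, the mutant signal M and the detection limit L. A decrease is visible only if W exceeds L. If M < W < L, both groups read as blank. An increase can remain visible even when W < L, provided M clears L.

Observation must tell us which compounds meet these conditions. In untreated, 20-week-old humanized CYP21A2-R484Q mice, tetrahydrocorticosterone can be undetectable even in the wildtype male controls. Whether excretion, recovery or sensitivity is responsible is unknown. A tetrahydroprogesterone with three further hydroxyls rises in mutants of both sexes, so it becomes the main marker, with tetrahydrocorticosterone supporting it in females.

Strain or age might alter that ranking. In another model, take this progesterone metabolite as the first candidate alongside pregnanediol isomers, 11-oxo-pregnanediol and tetrahydrocorticosterone. Run full scans on three or four animals per sex and genotype, normalize to creatinine, and choose by separation from same-sex wildtypes.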